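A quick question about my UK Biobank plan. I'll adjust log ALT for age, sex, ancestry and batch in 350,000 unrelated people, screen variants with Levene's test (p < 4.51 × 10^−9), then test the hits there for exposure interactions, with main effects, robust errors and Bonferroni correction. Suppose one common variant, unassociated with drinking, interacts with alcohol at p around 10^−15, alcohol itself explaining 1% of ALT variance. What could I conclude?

Your first stage responds to differences in the spread of log ALT between genotypes, and your second to differences in the alcohol slope. Because alcohol affects ALT, a chance difference in slope also changes the spread, so the screen could favour false interactions. With alcohol explaining 1% of variance, though, the correlation between the statistics should be only roughly 0.1 to 0.15. A variant passing the screen by chance at about z = 6 would gain roughly 0.6 to 0.9 in its interaction z. That could matter for a borderline hit, but yours is about z = 8, and subtracting the bias still leaves about 7.

You might also see a signal without any specific interplay if the variant and alcohol act additively on some scale other than log ALT. That artefact depends on the product of their main effects. Your signal corresponds to a standardised interaction of roughly 0.014, whereas a variant explaining a generous 0.5% of variance, combined with alcohol and moderate curvature, would give only a few thousandths. It is unlikely to explain the result.

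Lastly, alcohol could stand in for a correlated modifier such as adiposity or sex. The variant's lack of association with drinking doesn't exclude this, but a weakly correlated modifier would need a much larger interaction of its own. Adding genotype-by-BMI and genotype-by-sex terms, with the corresponding alcohol terms, checks this directly.

You could conclude that there is strong evidence of a real statistical interaction, with the association between reported drinking and log ALT differing by genotype. Neither the screening nor unequal variances, which your robust errors handle, plausibly accounts for it. Report the slopes by genotype, allowing that selection may inflate their difference somewhat. The result alone doesn't identify the causal variant or establish a mechanism of liver injury.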